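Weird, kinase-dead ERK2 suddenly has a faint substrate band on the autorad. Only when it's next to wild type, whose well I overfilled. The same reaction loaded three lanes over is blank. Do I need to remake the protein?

No, that's almost certainly spillover from the overfilled wild-type well. If the kinase-dead prep had activity, the same reaction would also give a band three lanes over.

Keep the protein. For a clean figure, rerun with less volume per well and a lane of sample buffer between wild type and mutant.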